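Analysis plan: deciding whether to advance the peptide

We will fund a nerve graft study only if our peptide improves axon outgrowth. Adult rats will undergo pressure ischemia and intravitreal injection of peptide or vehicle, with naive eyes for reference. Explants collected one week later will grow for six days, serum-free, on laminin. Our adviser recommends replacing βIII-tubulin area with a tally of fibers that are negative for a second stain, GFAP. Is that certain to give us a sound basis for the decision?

Yes, insofar as it excludes recognizable glia. Area would include them, since ischemic, injected retinas produce extra glia, dozens per explant bearing tubulin versus a handful in naive tissue. The resulting overstatement is unquantified. Counting has a record of practical use, although its advantage over area has not been measured.

We will label tubulin, GFAP and nuclei. A masked scorer will count tubulin-positive, GFAP-negative fibers passing 200 µm from the edge around each whole explant, tracing any that accompany glia so that real axons are retained. The peptide will advance only if it raises this count over vehicle.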